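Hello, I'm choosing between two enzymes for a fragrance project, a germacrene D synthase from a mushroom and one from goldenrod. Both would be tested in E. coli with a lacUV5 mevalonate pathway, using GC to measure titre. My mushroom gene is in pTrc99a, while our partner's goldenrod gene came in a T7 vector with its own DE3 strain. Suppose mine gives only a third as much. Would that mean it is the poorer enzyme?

No, because the expression systems alone might create that gap. With your type of pathway, Streptomyces epi-isozizaene and pentalenene synthases give about threefold more from the pBbE7a T7 package than from pTrc99a. Chamomile α-isocomene synthase gains little, so for your enzymes this is a risk to check. Put each gene into both vectors, and run all four constructs in DH1(DE3) with one pathway plasmid and identical culture conditions. Compare the enzymes within each vector, then take forward the combination with the highest titre.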